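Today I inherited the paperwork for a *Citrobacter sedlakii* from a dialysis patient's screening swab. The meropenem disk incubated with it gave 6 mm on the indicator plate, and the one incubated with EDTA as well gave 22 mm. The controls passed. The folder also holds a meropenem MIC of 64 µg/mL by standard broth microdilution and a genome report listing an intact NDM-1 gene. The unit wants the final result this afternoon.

What matters most is whether resistance and genotype agree with the zones, and here they do. I would hesitate over this species if its carbapenem MICs were low or missing, or if no carbapenemase gene had been found. Its own serine enzyme, SED-1, appears able to exhaust a disk in a heavy suspension, with EDTA possibly acting on the cells. But this isolate is highly resistant at an ordinary inoculum, and NDM-1 accounts for both the hydrolysis and its inhibition by EDTA.

I can therefore use the routine criteria. The 6 mm reading falls within the positive mCIM range of 6 to 15 mm, which makes the eCIM interpretable. The gain is 22 − 6 = 16 mm, comfortably beyond the required 5 mm.

I will issue "carbapenem-resistant *Citrobacter sedlakii*, NDM-1 metallo-β-lactamase detected" with the susceptibility results. Then I will phone the unit and infection prevention to continue contact precautions and make any required public health notification. Further inhibitor work would not change this report, so it goes out today.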